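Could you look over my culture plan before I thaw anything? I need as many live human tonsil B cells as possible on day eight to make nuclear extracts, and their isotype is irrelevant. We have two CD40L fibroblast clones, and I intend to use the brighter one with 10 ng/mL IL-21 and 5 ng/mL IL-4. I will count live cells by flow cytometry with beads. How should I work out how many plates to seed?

Take out the IL-4 before you calculate anything. Although it is known as a survival factor, even 1 ng/mL can reduce viability and yield in blood B cells grown with CD40L feeders and IL-21. Strong CD40L expression deepens the loss, so your proposed pairing could be the least productive available. Tonsil cells may respond differently, which makes a pilot worthwhile.

1. Seed 1,000 B cells on about 4,000 feeders per well in a 96-well plate, with 10 ng/mL IL-21 throughout.
2. Test each clone with zero IL-4 and with your planned dose, using randomised replicate wells from several donors.
3. On day eight, record viability and absolute live B-cell counts. Compare the clones separately in each medium.
4. Keep IL-21 alone unless IL-4 clearly helps, and confirm the yield in fresh donors.
5. Divide the cells you need by the confirmed yield per well to get the number of wells.

Should a later project require IgE, restore a little IL-4 and use plenty of the dimmer feeders to protect early growth.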